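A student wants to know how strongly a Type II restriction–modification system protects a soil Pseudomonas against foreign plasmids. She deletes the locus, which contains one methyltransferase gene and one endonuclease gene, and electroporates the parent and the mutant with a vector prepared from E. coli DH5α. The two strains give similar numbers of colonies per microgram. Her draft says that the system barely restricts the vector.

**Why is her conclusion premature?**

Losing the methyltransferase can derepress a nuclease that attacks methylated DNA, including her vector. One strong barrier may have replaced another, although how often this happens is unknown.

**How should she measure restriction?**

She should inactivate only the endonuclease, then divide that mutant's transformants per microgram by the parent's, using plasmid with unprotected sites.

**What would reveal a replacement barrier?**

Her original mutant would accept plasmid prepared from itself better than plasmid from the parent or E. coli. Restoring the methyltransferase alone would improve transformation only with the poorly accepted preparations.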